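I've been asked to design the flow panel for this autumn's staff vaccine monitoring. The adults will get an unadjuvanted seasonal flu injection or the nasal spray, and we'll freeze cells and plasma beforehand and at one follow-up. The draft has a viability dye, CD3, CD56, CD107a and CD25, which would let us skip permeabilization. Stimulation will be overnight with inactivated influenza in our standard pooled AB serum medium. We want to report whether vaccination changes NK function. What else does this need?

The surface-only panel could miss the effect. Our pooled serum will support influenza-induced CD107a and CD25 at the first visit already. In that same serum, I'd expect only a slight CD107a gain at follow-up and none in CD25. To see whether the cells changed I need IFN-γ, so we'll permeabilize.

I also need cytomegalovirus serology, as the IFN-γ gain is mostly in seronegative people. Plenty of individuals won't show one, so I'll report group changes after subtracting background. I'll book follow-up at two weeks, since the effect fades by twelve.

At the bench, I'll thaw both visits together and give them 4–6 hours of cytokine-free rest. Then it's 200,000 cells per well for 18 hours, with or without antigen, in 10% AB serum from a reserved lot. Anti-CD107a goes in at setup, and monensin and brefeldin A at hour 15. If responses are weak, I'll add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls. Seropositive donors also get antigen-free wells with 5 ng/ml IL-12 and 50 ng/ml IL-18, which can pick up enhancement that antigen mostly overlooks.

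CD107a earns its channel on the antibody question. For that I'll put each person's before and after plasma on their baseline cells, with split antigen, for six hours. Injection and spray get analyzed apart, as I expect no rise from the spray.

Labs don't all see the same thing, so several donors go through both assays first. I'll compare intact serum with a protein G-depleted portion, looking for roughly 95% removal on an anti-influenza ELISA. If nothing drops in culture, I'll redo the ELISA. If IFN-γ shifts, visits get compared in one medium only. If follow-up plasma makes no difference, I'll try other timings and antigen forms. Once depletion lowers the two surface markers without touching IFN-γ, and the plasma pairs differ in CD107a, I'll lock the panel.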